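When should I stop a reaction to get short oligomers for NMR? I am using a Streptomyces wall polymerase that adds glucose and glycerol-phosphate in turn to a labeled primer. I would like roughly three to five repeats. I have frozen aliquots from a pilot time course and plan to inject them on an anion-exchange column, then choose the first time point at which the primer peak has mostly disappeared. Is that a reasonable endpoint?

Anion-exchange retention need not follow length in short chains that alternate neutral and charged units. With galactose and glycerol-phosphate, the sugar advances elution and the charged unit delays it, so five added repeats can look much like untouched primer. Your desired product could be in the very peak you are waiting to lose, and you would overshoot.

Choose the endpoint by electrophoresis. Add one volume of 2 M sucrose to each quenched aliquot and run a 25% polyacrylamide gel with primer, single-donor and primer-free lanes. Image the label if it fluoresces, then apply Alcian blue and silver, which may miss the smallest chains. Pick the time when primer-dependent bands best match standards of your target length. You can make those through alternating single transfers, filtering off the enzyme each time. Confirm that they separate from primer before relying on the gel.

The evidence covers one polymer family on CarboPac PA100, so your glucose repeat may behave differently. Inject the same standards to find out. Until then, trust the column only for single additions and longer chains.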